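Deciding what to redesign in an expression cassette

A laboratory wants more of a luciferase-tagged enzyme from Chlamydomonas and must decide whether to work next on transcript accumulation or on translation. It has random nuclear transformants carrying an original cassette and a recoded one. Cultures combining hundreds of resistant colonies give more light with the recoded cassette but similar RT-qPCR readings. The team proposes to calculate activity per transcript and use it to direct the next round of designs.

Activity per transcript is only as reliable as its denominator. In many transformant populations, most cells do not express the transgene. The RNA reading may then be largely background, while the sensitive luciferase assay still distinguishes the cassettes. Dividing one by the other can make a gain in mRNA look like better translation.

The remedy begins before extraction. Assay equal numbers of individual colonies, initially about 160 per cassette, correcting for parental signal and chlorophyll. Where expressers are scarce, expand and retest the highest five from each set. Prepare DNase-treated RNA from each clone and determine 2^(−ΔΔCq), with the original cassette as calibrator. Compare this with the activity ratio from those same cultures. Similar increases point toward transcript accumulation, whereas a reproducible excess of activity justifies investigating translation.

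Such conclusions apply to top expressers, so state the expressing fraction and unselected activity as well. The masking effect has little direct support, and laboratories report differing outcomes. Before committing to a redesign, check how far your own samples amplify ahead of parental and no-reverse-transcriptase controls.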